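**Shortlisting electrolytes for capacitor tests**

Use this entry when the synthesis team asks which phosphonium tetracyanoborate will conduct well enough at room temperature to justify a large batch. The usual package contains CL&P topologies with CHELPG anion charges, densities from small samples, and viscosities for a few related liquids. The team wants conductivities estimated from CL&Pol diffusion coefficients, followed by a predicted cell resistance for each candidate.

Diffusion in polarizable tetracyanoborate liquids depends strongly on how the anion's charge is divided among its atoms. CHELPG values can pass nonpolarizable checks, yet cause aggregation once Drudes are present. Expect diffusion, and hence estimated conductivity, to fall short by a factor of about four to seven.

1. Export the optimized anion's wavefunction and request atomic dipole moment corrected Hirshfeld (ADCH) charges in Multiwfn. Take the corrected values. These come from partitioning the electron density, avoiding a potential fit that may poorly constrain buried atoms.
2. Average the carbons and the nitrogens separately, because each set is equivalent. Enforce q_B + 4q_C + 4q_N = −1 without charge scaling, since polarization will be explicit.
3. Update the topology before adding Drudes, so that each core and its Drude total the ADCH value.
4. Scale Lennard-Jones well depths only between cations and anions, and read the generated coefficients to verify this. Scaling like-ion pairs too lowers the density and inflates diffusion roughly ten- to twentyfold.
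5. Overlay the polarizable and nonpolarizable anion–anion radial distribution functions, because increased close contacts reveal clustering.
6. Check density and diffusion against measurements. Without diffusion data, check the ranking against a related liquid of known viscosity. A correct order among cations is insufficient, because faulty charges can preserve it.
7. If the liquid is clustered and slow, rerun with only the anion charges changed to isolate their effect. If it is underdense and fast, revisit step 4 first.
8. Only then calculate σ = ne²(D₊ + D₋)/(k_BT), where n is the number of ion pairs per volume. This neglects ion correlations and usually overestimates conductivity. Resistance is L/(σA) for electrode gap L and area A.

Support for this charge choice extends only to a couple of phosphonium salts at 298 K, so repeat the checks for every candidate.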